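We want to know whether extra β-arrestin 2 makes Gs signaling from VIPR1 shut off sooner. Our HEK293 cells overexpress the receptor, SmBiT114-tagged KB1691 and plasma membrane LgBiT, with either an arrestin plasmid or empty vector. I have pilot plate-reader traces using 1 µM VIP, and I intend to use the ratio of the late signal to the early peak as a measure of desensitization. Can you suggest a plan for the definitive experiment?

Pretreat the cells with 1 µM YM-254890 for 30 minutes at 37°C, and have it present for the whole assay. This shuts down Gq/11, which VIPR1 also activates and which adds a transient early component to the KB1691 signal. Without the blockade, the fading of that component would count as Gs desensitization, and an arrestin effect on Gq/11 could be assigned to the wrong pathway.

Set up four conditions for each transfection by crossing inhibitor or 0.1% DMSO with VIP or vehicle. Include 5 µM coelenterazine-h during the incubation. Take readings twice a minute through a five-minute baseline and 30 minutes of stimulation.

Convert each well to fold over baseline, average the replicates, and subtract the corresponding vehicle curve. Look at the entire traces first, then calculate your late-to-peak ratio from the inhibitor-treated cells, since these supply the Gs component. Subtracting their curve from the DMSO curve gives only a rough view of Gq/11, because the pathways may interact. To confirm the blockade, check that the drug stops VIP from recruiting a p63RhoGEF sensor in parallel wells.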